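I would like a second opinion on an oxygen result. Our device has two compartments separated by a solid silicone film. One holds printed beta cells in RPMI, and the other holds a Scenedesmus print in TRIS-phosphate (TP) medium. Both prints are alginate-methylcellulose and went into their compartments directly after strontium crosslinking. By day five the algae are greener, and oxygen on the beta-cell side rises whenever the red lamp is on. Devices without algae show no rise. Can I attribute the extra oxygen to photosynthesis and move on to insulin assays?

A hasty review might reject this run because the algae had no separate soak after crosslinking, and that would waste good data. The concern applies when printed Scenedesmus passes straight from strontium into an RPMI-based medium. The algae can then die over the next few days unless they first spend five minutes in TP.

In your device, TP is the only culture medium they meet. The silicone passes gases while keeping the liquids apart, so the harmful transfer never happens and your loading procedure can stand.

The ordinary interpretation is right: an oxygen rise that requires both light and algae points to photosynthesis, and the greening supports it. For each device, subtract the settled dark oxygen level from the settled illuminated level. Compare those differences with the algae-free devices, and report the mean effect and its uncertainty across independent devices.

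Then proceed to glucose-stimulated insulin release under matched lighting, with and without algae. Measure beta-cell viability alongside it, because the stimulation index alone cannot tell you how many cells remain alive.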